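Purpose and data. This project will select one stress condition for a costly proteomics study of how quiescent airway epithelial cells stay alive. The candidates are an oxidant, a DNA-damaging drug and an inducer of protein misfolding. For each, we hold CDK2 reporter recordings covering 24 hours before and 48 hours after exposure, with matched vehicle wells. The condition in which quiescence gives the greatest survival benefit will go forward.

Primary analysis. Conditions will be ranked using activity measured throughout exposure. Each founding cell and its descendants will be designated initially quiescent, induced into quiescence, or persistently active. We will report the size and Kaplan–Meier survival of each category, and rank by the advantage of the quiescent categories over the persistent one.

Rationale. Stresses differ widely in the fraction f of cycling cells they arrest. If those cells are fully protected, a comparison based on pre-exposure state retains only (1 − f) of the benefit. A stress that arrests nearly everything could therefore rank last despite offering the strongest protection. That comparison will be reported as secondary.

Sensitivity checks. Because early deaths accumulate in the active category, the ranking must hold when living cells are classified at a fixed time after most arrests and followed from there. Terminal reporter drops will be excluded. We will also halve cell weights at division.

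Confirmation. Before committing samples, we will require that p21-knockout cells, lacking spontaneous quiescence, survive the chosen stress worse than wild type after allowing for vehicle differences. This supports causation without isolating it from other p21 functions.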